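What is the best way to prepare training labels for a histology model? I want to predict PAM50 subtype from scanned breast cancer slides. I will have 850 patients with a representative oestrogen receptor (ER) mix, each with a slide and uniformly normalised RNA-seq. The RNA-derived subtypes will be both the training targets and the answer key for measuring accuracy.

Stabilise the answer key first. Standard PAM50 centring uses medians from a random 60/40 ER-positive/negative subset, and redrawing even a large one flips borderline tumours, about 5% of labels. Your model would be scored partly against that draw. Classify that way once, then average the cohort's uncentred log2 profiles within each subtype. Average those means equally, without Normal-like if scarce, subtract the result from the uncentred profiles, and classify again. Disagreement drops to about 1–2%. Save this reference for identically processed patients, tag near-ties, and train and score on the second labels.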